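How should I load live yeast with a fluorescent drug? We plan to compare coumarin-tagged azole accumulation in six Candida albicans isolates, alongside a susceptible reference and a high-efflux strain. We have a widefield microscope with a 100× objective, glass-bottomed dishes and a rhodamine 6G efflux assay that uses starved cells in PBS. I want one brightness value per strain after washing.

Best answer: You are bringing a new probe into a lab that already has a routine for a different one, which makes it tempting to swap bottles. But two molecules can leave a cell by the same route and need quite different conditions to build up inside it. When those conditions are missing, a failure to load looks just like efficient removal.

In your case, the starved cells that take up rhodamine would stay dark with the azole, and susceptible isolates would pass for resistant ones. Glucose won't rescue them. Visible accumulation probably depends on growth, when cells need the sterol synthesis that the drug inhibits.

So leave the rhodamine conditions behind and load in rich medium. Dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, and add probe straight to the cultures, starting with 1 µM for two hours. Keep PBS for the final washes and mounting. Believe a dark isolate only if the susceptible reference is labeled in that run.

Don't simply wait longer for a better picture. The probe is still an antifungal, and prolonged exposure can increase its own uptake, probably by damaging membranes. Run a time course, ideally beside a less potent enantiomer, and take your brightness values before the two curves separate.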